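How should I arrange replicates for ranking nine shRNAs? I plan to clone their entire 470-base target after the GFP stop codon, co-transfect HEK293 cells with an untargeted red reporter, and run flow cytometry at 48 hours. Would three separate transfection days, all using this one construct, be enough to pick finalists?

Best answer: Most people would worry about uneven transfection, but your red reporter accounts for that.

The subtler issue is that your hairpins act at different places on one construct. If location contributes to a score, replication just reproduces the unfairness. With inserts of 1.5–3 kb, knockdown can be understated and sites far from GFP tend to look weaker, which is why such targets get split into reporters of about 400–650 bp.

That problem needs a long insert, though, and your whole target is already the size of one such piece. Keep the single reporter. Three days is a reasonable start, with all nine hairpins, empty vector and a non-targeting control on each. Normalise green to red against that day's empty vector, average across days, and favour hairpins above about 75% knockdown that leave red unchanged.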